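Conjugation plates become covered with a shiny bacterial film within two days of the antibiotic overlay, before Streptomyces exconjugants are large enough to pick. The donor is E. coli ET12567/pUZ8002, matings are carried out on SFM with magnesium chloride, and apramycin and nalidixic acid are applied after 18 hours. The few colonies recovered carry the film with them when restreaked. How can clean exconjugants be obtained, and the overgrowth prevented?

The film is most likely surviving donor, which is apramycin resistant, so only nalidixic acid holds it back. Make a fresh 25 mg/mL stock in 0.15 M NaOH. At 16 to 20 hours, overlay each 25 mL plate with 1 mL of water containing 0.5 mg nalidixic acid and 1.25 mg apramycin, covering it evenly and letting it dry in.

Wet plates and excess donor also encourage films. Dry plates well before use, harvest the donor at an OD600 of 0.4 to 0.6, and try fivefold and tenfold fewer cells.

To find the cause, streak the film and your donor stock on LB with 25 µg/mL nalidixic acid, comparing old and fresh batches. Growth only with the old batch means bad antibiotic. If the donor grows on both, rebuild it from a verified stock. If only the film grows, suspect a resistant mutant or contaminant, and check the spores and solutions on LB.

For rescue, touch only the sporulating tops of colonies and streak onto dry SFM containing 25 µg/mL nalidixic acid and 50 µg/mL apramycin, omitting magnesium chloride because it weakens quinolones. Repeat twice, then confirm purity on antibiotic-free LB. If the film persists, dilution plate filtered spores, or try fosfomycin after checking that your Streptomyces tolerates it.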